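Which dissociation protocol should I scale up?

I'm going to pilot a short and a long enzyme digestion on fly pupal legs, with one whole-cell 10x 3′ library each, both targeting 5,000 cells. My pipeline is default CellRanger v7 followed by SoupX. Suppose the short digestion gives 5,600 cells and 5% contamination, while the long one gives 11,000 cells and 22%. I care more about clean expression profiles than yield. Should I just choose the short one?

Those percentages come from two linked steps. CellRanger decides which barcodes are cells, and SoupX estimates contamination in whatever it is handed. With whole pupal leg cells, v7 routinely calls more than you loaded for, and in some libraries the surplus low-UMI barcodes raise the estimate. With 11,000 calls against a target of 5,000, you could end up rejecting a good digestion over its cell calling.

Work through this for each pilot before choosing.

1. Make a histogram of log UMIs per barcode and locate any low peak.
2. Rank barcodes by UMIs and run SoupX on the top 5,000, 6,000 and 7,000. Set those estimates beside the default one. This comparison matters most.
3. Look for markers specific to the barcodes being dropped. They could include real cells with little RNA, so a better percentage alone is no reason to lose them.
4. If the estimate settles at a lower level and you find no specific markers, repeat `cellranger count` with `--force-cells=6000`. If you do find markers, start by keeping those barcodes and estimating from the confident cells. A pilot that reads low at every cutoff can stay uncapped.
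5. After capping, confirm that some of the low peak remains. If none does, go up to about 7,000.
6. Trim off the low peak at each pilot's own trough. Requiring at least 450 genes and at most 10% mitochondrial reads is a reasonable final filter.

Whole-cell estimates usually lie within 0–10%. A stabilised estimate has not been shown to equal true contamination, so don't let a small gap decide the matter.

If the long digestion stays near 22% at all cutoffs, review the markers SoupX is using, and favour the short digestion if they are sound. If both pilots end up similarly low, choose the one that gives you more filtered cells of the types you need.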